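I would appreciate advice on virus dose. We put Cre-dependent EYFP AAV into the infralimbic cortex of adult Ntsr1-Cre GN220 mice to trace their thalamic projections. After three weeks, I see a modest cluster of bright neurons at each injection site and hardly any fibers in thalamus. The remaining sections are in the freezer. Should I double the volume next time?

Keep the dose for now, because those injections may have worked. Prefrontal GN220 labeling can be restricted to a few layer 5a cells projecting densely to nucleus accumbens. Findings are mixed, though: a line listed as GN209 shows predominantly layer 6 corticothalamic labeling with scattered layer 5 cells, and founder line remains an untested explanation.

1. Verify GN220 in your colony records.
2. Stain for calbindin and Ctip2. Cells between the two bands are in layer 5a.
3. Immunostain EYFP in your stored sections, then image accumbens and thalamus.
4. Count labeled neurons, since sparse labeling alone can leave thalamus blank.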